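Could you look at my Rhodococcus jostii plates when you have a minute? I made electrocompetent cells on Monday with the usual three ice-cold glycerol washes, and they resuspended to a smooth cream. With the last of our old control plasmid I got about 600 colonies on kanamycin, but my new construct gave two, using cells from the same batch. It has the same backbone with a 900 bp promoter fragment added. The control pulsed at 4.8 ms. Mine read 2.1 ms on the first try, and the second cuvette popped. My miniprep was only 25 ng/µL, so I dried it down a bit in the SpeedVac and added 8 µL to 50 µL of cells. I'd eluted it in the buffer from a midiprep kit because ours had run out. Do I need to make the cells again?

No, your cells are fine. Getting 600 colonies and 4.8 ms from the same batch clears them, and the short pulse and arc point to salt in your DNA. Midiprep elution buffers for anion exchange columns typically contain over 1 M NaCl, because the DNA is meant to be precipitated afterwards. The SpeedVac concentrated that, and 8 µL is a lot to add to 50 µL of cells. Check the bottle's recipe to confirm. High salt also elutes DNA poorly from a silica column, which could explain your low yield.

I'd do a fresh miniprep from 5 mL of culture and elute in 30 µL of warm water or 10 mM Tris, pH 8.5. Use 1 to 2 µL, aiming for 100 to 300 ng, in a new, cold, dry cuvette at the same settings. To rescue the existing prep, float it on a 0.025 µm dialysis membrane over water for 30 minutes, or ethanol precipitate it, wash twice with 70% ethanol and dissolve it in 10 µL of water. Either way, run a little on a gel to check that the plasmid is intact and really there in that amount.

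You should be back at about 4.5 to 5 ms. Add medium immediately, recover for 3 to 4 hours at 30 °C, and plate a tenth and the remainder separately. Include a no-DNA pulse, which gives you both a reference time constant and the kanamycin background. Meanwhile, restreak your two colonies on kanamycin and PCR across the insert, since one correct clone may be all you need.

If the time constant recovers but colonies stay scarce, consider restriction or a toxic effect of the insert, and compare it with empty backbone prepared from the same E. coli strain. Rinse the old control tube with a few microlitres of water and transform that into E. coli now, as there's probably enough left to regrow your stock.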